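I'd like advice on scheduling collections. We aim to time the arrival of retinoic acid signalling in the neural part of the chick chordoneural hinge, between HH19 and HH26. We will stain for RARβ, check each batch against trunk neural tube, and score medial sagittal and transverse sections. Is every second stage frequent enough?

The hinge is easily confused with adjacent tissue, but your two section planes cover that. My concern is that you are dating an event by a response that has its own prerequisites. Where those are unmet, onset looks late or never comes. Surveys of plant viruses similarly miss infections when they rely on the host chopping viral RNA into small pieces, possibly because some hosts do so weakly.

RARβ is that unreliable response in the late tailbud. However closely you sample, you could conclude that signalling never reaches the hinge.

Schedule around Crabp2, a target with different response elements that does report there. Expect it to be absent from the hinge at HH19-22 and present in the neural part by HH24, so collect at every stage from HH22 to HH24. Since trunk staining says nothing about local sensitivity, also book a 24-hour culture of HH19-22 tailbuds. Compared with vehicle, 5 µM RAR and RXR antagonists should weaken Crabp2 in most specimens.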